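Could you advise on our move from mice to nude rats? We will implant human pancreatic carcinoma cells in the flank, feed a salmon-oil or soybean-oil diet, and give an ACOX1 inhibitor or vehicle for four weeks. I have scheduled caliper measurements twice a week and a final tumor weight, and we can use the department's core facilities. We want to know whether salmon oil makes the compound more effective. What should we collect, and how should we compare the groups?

Make the amount of surviving cancer your primary endpoint, and write that down before dosing. With fish oil in the diet, ACOX1 inhibition can remove cancer cells while fluid, dead tissue and possibly stroma keep the lump the same size. Calipers could miss the whole response, and weight probably would too. The evidence is slim and comes from mice, so check it in your rats as follows.

1. Use calipers for randomization, growth curves and humane limits. Collect every arm after the same treatment duration, even if the curves overlap.
2. Photograph and weigh each intact tumor. Halve it, drain it in a consistent way and weigh it again. The difference is fluid.
3. Gently fix and paraffin-embed complete cross-sections, then cut at least three evenly spaced levels.
4. Stain for pan-keratin, vimentin and nuclei, and map necrosis on neighboring H&E sections.
5. Scan each section in full and analyze it blind with fixed thresholds. This is essential, because choosing well-preserved fields skips the places where the drug worked.
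6. Accept only keratin-positive cells with intact nuclei outside necrosis, since debris can still stain. Remove skin from the analysis, and record vimentin-positive, keratin-negative stroma separately.
7. Divide viable cancer-cell area by total tissue area, keeping necrosis and stroma in the denominator and leaving out tears and drained cavities. Multiply this fraction by drained weight to get one burden per rat, and report both components.
8. Compare inhibitor with vehicle on each diet. Then test the diet-by-drug interaction on log burden, which answers your question about salmon oil.

Check the software against hand annotations in all four arms. Log tissue loss by group as well, because discarding torn sections may remove your best responders. If burden and size disagree, see whether fluid, necrosis or stroma accounts for the difference.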